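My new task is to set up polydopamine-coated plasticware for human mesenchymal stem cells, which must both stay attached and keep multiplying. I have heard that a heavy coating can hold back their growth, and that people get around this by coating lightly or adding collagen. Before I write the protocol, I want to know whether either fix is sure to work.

They are my best bets, though neither guarantees everything I need. A heavy layer alone tightens attachment and slows division, which puts viability signal ahead of bare plastic at first and behind it at 24–72 hours. With a light layer I can expect little change in signal, but I may give up the stronger grip. Grafted collagen can raise the signal on a heavy layer, and I can't count on serum to replace it.

The effect itself varies between laboratories, so I'll run bare, light, heavy and heavy-plus-collagen wells side by side. Around 6, 24 and 72 hours, I'll compare blank-subtracted signal and cell number from DNA with the bare wells. Wherever both end low, I'll follow up with EdU and a dead-cell stain. For grip, I'll measure the fraction remaining after an inverted spin at 900 g for 10–15 minutes.

I'll write the protocol around a light coat, near 0.1 mg/ml dopamine or half an hour, with collagen over a heavy coat as my fallback for firmer attachment.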